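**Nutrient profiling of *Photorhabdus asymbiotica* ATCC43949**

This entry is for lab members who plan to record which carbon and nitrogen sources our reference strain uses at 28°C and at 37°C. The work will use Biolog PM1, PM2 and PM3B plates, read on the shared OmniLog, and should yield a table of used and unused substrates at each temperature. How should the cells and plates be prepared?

Do not default to the standard IF-0a protocol. This strain grows and respires poorly in that fluid and does not use inorganic nitrogen in these assays, so usable substrates can appear negative.

1. **Prepare ammonium-free modified M9.** It contains 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A. Follow the recipe whole, because IF-0a may be either inhibitory or deficient, and what works is the new base together with its supplements.
2. **For PM1 and PM2, add 0.05% w/v Casamino Acids.** Carbon plates need a supplement, probably for nitrogen. Pilot the amount, since the recipe is also given with 0.5% casein.
3. **For PM3B, add 20 mM D-mannose instead.** This provides carbon while leaving each well to provide the nitrogen.
4. **For 37°C, also add 1× RPMI vitamin mix.** Expect far fewer substrates to be used than at 28°C even so. Most other *Photorhabdus* cannot grow above 34°C, so they are unsuitable as warm controls.
5. **Standardize the inoculum.** Grow cells on LB agar for 48 hours at 28°C, suspend them to 85% transmittance, and dilute 1:100 in the matching mix. Equal density keeps plates comparable.
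6. **Compare the fluids on a plain microplate at 28°C.** Give IF-0a and M9 identical dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Include mannose-free blanks, because the supplement also supplies carbon.
7. **Interpret the comparison before using PM plates.** Color above the blank in M9 alone means that the base fluid matters. Similarly strong color in both clears supplemented IF-0a for mannose, with weaker substrates and nitrogen plates still to check. No response in either calls for checking inoculum, viability and mannose use.
8. **Run and score the M9 plates.** Dispense 100 µL per well and read for 48 hours. Count a substrate as used when it repeatably exceeds the negative control at the same temperature.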